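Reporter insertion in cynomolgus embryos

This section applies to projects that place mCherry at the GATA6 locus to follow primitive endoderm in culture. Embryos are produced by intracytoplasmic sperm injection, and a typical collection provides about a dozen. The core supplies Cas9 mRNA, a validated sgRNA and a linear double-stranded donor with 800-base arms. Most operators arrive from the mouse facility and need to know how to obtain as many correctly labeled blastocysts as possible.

1. Watch for two pronuclei from about six hours after sperm injection, then inject 1–3 pl into the zygote. This choice matters most. The mouse 2-cell advantage does not carry over: expect far fewer positives at two cells and fewest at four, despite the approach of genome activation.
2. Use Cas9 mRNA and donor at 100 ng/µl each, with sgRNA at 50 ng/µl, to supply the cut and its repair template together.
3. Include CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each. Transient knockdown restrains microhomology-mediated end joining, leaving more breaks for donor-directed repair.
4. Verify knockdown by quantitative RT-PCR. Give part of every collection control guides for at least three rounds, because embryo quality varies between collections.
5. Record positive blastocysts per injected embryo so that losses count, and sequence both junctions because fluorescence cannot establish correct insertion.
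6. Change stage only if later injection beats concurrent zygotes. Support for the ranking is narrow, so it remains a default. The knockdown's genomic safety is also largely unexamined.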